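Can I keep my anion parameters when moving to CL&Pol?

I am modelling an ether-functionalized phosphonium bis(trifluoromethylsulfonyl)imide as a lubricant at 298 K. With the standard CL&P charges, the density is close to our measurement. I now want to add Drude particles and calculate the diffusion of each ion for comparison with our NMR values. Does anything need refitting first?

Your anion is bis(trifluoromethylsulfonyl)imide, whose standard charges carry over acceptably to CL&Pol, so you can keep them.

The case that calls for new charges is tetracyanoborate described by a CHELPG electrostatic potential fit. That model can look fine until polarizability is added, whereupon the anions cluster and both ions move several times too slowly. The suspected reason is that the fit poorly determines the buried boron and carbons, and induced dipoles magnify the errors. Atomic dipole moment corrected Hirshfeld charges are the remedy there, but that does not make them better for every anion, and yours already has a workable polarizable model.

Go ahead with the ordinary conversion. Attach the Drude particles so that each core and its Drude add up to the existing atomic charge, leaving each ion with its full integer charge. Apply the usual CL&Pol Lennard-Jones scaling and read through the resulting pair coefficients. After equilibrating at constant pressure, take each diffusion coefficient as one sixth of the long-time slope of the mean squared displacement. Compare density and diffusion with your measurements, as you would for any new liquid.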